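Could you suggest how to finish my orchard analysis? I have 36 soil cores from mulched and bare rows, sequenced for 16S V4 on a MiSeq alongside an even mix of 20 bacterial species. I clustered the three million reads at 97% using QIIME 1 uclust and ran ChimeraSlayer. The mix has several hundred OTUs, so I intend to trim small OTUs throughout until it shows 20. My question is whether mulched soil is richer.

Please don't trim to 20. The mix's members are all abundant and survive a cutoff that would erase many real soil taxa. I would suspect uclust, which can leave hundreds of spurious OTUs even after ChimeraSlayer.

Remove PhiX and other non-16S reads before clustering and chimera checking. Drop OTUs with one or two reads overall, then provisionally those below 0.005% of total reads, or about 150 for you.

With treatments hidden, tabulate retained OTUs in every core and the mix at cutoffs on either side. Keep 0.005% unless it removes credible OTUs abundant in a few cores, in which case lower it.

Confirm that all 20 species appear, and compare segments of the extras with their references. Mosaics indicate chimeras, while matches to your soil libraries suggest contamination. If the mix remains several-fold too rich, follow up any contamination and reprocess everything with UPARSE, mothur or a denoiser. This will probably help most.

Finally, rarefy to equal depth and see whether any mulch effect persists across cutoffs, treating richness as relative.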